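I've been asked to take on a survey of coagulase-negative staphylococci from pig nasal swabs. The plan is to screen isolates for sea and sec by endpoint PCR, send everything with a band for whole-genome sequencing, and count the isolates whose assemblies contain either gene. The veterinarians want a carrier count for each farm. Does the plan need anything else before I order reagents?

A band appears whenever enough template reaches the tube, whether or not every cell holds a copy. Coagulase-negative staphylococci from pig noses can give faint enterotoxin bands from targets at least a thousand times scarcer than in a carrier. The products have the right sequence, and qPCR still picks up some traces after five rounds of single-colony purification. If I were counting bands, even sequenced ones, I would need to measure the target against tufA and a verified carrier before believing the total.

But my count comes from the assemblies. Finding the gene in the genome sequence is itself a workable confirmation, and a template that scarce won't assemble as part of the genome at ordinary sequencing depth. The PCR only decides which isolates get sequenced. A trace-positive isolate will cost us a library and then drop out of the tally.

There is no reason to add a qPCR stage. I'll order the reagents, sequence every isolate with a band, and count carriers from the genomes as planned.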